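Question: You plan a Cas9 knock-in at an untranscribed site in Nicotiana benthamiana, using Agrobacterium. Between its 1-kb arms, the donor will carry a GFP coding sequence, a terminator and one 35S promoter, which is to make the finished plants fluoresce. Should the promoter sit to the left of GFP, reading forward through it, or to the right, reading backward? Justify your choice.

Model answer: Choosing an end for a promoter resembles a decision in which the conventional layout can mislead. A U6 promoter placed outside the arms to stimulate repair may achieve nothing on the left, yet raise knock-in from the right. The mechanism is unknown, but that use doesn't call for a translatable message, so either direction is a candidate and both need testing.

This promoter is part of the insert, and its job is to make GFP. Translation requires a sense mRNA. A backward promoter would give antisense RNA that cannot encode the protein, so the ordinary rule settles the choice.

Place 35S upstream, reading forward, followed by GFP and then the terminator, all between the arms. There is no reason to build the reversed version. Regenerate plants and confirm targeting by sequencing both junctions.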